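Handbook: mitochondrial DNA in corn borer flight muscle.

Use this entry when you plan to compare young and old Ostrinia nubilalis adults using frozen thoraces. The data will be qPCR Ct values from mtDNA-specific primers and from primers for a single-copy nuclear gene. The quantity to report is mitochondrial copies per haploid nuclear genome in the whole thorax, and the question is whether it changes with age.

Use total DNA. Pellet choice becomes a problem when enriching for sequencing, because thorax homogenate from this moth, cleared at 1,000 × g, gives a nuclear-rich pellet at 6,000 × g, and the supernatant must go on to 13,000 × g. Here the tissue's own ratio is the measurement, so the usual extraction is correct.

1. Lyse each thorax completely and separately, so that both genomes are released and each moth counts as one replicate.
2. Purify DNA from the whole lysate, because selecting an organelle fraction would change the ratio you intend to report.
3. Dilute the extracts to a similar concentration, so that both assays stay within their working range.
4. Run both assays on each extract in replicate wells. The specific primers find mitochondrial DNA without any enrichment.
5. Calculate ΔCt = Ct(nuclear) − Ct(mitochondrial). With both assays close to doubling each cycle, copies per haploid nuclear genome are about 2^ΔCt.
6. Compare ΔCt between the age groups, since it is already on a log scale, and report the fold difference from these total DNA extracts.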